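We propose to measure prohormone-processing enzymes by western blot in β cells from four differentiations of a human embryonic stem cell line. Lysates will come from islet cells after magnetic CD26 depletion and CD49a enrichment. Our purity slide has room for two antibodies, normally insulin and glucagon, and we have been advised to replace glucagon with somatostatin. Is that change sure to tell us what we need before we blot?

With the existing slide, any δ cells would go unidentified, and their enzymes would be credited to β cells. They can constitute close to a sixth of a fraction sorted this way.

For revealing that carryover, the answer is yes. The cells contain somatostatin and lack insulin, so a working stain for both shows them. The pair has not been compared directly with other panels, and it leaves the cells in the lysate. Carryover is also inconsistent from lab to lab, so we will measure ours.

For each differentiation, we will label pre-sort and CD49a+ aliquots for both hormones and DNA, alongside a control lacking primary antibodies. We will count somatostatin-only cells in several hundred nuclei, checking that apparent double-positives are not two adjoining cells. Absence from both aliquots will prompt a test of the stain. If sorting clearly makes them rare, we will return to our standard slide.

Where enough remain to affect a blot, we will give their percentage, call the lysate β-enriched, and co-stain each key enzyme with each hormone before assigning it to β cells.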